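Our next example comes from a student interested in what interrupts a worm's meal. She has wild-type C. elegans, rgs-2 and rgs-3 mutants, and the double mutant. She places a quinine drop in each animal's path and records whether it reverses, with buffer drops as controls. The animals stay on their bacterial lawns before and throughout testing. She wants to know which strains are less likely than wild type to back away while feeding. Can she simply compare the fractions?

Yes, she can. You would need a time course of at least an hour if these worms were waiting off food, because RGS mutants then shift from poor avoidance to hypersensitivity, with the double shifting last. But her animals never leave the lawn, so that deprivation clock never starts. She should check the buffer responses, subtract the same-day wild-type fraction from each mutant fraction, and give confidence intervals. A clearly lower value means that the strain avoids that dose less often while feeding, which is exactly what she asked.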